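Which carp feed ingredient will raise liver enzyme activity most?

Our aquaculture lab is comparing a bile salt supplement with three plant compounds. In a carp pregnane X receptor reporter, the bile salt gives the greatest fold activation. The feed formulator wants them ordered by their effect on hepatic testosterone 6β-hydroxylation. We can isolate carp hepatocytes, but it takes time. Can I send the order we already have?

Isolate the cells first. A reporter can locate the effective dose range while misjudging how far activity rises, possibly because hepatocytes metabolize bile salts and steroids. In zebrafish cells, even without a constitutive androstane receptor, millimolar phenobarbital can reach about twice the activity of androstanol, the better reporter agonist.

That lightly supported pattern needs checking in carp. Dose each ingredient below, through and above its reporter range, starting with 48 hours and monitoring viability. Order them by maximal enzyme activity. If the bile salt lags, assay the medium for its loss.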